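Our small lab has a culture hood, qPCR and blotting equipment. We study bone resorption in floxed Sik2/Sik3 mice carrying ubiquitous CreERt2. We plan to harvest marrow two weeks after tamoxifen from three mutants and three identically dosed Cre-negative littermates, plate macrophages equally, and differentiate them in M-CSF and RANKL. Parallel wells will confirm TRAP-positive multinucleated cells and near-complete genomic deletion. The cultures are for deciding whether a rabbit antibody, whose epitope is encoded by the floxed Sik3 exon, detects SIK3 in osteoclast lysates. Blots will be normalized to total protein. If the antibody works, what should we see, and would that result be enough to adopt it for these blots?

We start with what could remain in the mutant lysate. The epitope lies in the deleted exon, so a recombined allele cannot make anything bearing it, even a truncated protein. Protein made before deletion has two weeks in the mouse and roughly another week in culture to disappear. Even a generous three-day half-life leaves about 1%, before we count dilution by cell division. Cells that escaped recombination could expand and fuse into the osteoclasts, but we are measuring deletion in parallel differentiated wells. If 5% of alleles remain intact, we expect something like a twentyfold drop in signal, far beyond loading error after total protein normalization and easily seen with three mice per group.

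Could a band disappear for the wrong reason? SIK2 is deleted too, so a cross-reaction with it would also be lost. However, SIK2 is about 105 kDa and full-length SIK3 about 145 to 150 kDa. Both can run somewhat high, but an ordinary gel separates them comfortably. Losing these kinases could also alter differentiation and thus the abundance of an unrelated protein. Yet we will have confirmed multinucleated TRAP-positive cells in both genotypes, and a moderate shift in maturity is unlikely to erase a protein that also happens to run at the size of SIK3. Tamoxifen exposure is matched by the littermates.

If the antibody works, we should therefore see a band at or somewhat above 150 kDa in all three controls that is absent or very faint in all three mutants. Bands of unchanged intensity elsewhere are nonspecific and matter only if they crowd that position. With that result, the risk that we are following the wrong protein is small, and we can adopt the antibody for these osteoclast blots without further validation.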